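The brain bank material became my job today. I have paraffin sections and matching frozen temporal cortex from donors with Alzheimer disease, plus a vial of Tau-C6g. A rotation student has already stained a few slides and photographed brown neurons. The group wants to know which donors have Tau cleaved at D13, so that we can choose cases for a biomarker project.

Ordinarily I would score the slides, but this antibody stains even paraffin mouse brain lacking its epitope, and Alzheimer staining can survive preadsorption. Brown neurons therefore cannot establish cleavage. I'll run frozen cortex on a denaturing western blot beside recombinant human Tau digested with Caspase-6. A donor counts as positive if a Tau-sized Tau-C6g band appears that is missing from undigested Tau and wild-type mouse brain. I'll list donors without bands as unresolved, since the antibody can recognize the standard yet overlook cleaved Tau from brain.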